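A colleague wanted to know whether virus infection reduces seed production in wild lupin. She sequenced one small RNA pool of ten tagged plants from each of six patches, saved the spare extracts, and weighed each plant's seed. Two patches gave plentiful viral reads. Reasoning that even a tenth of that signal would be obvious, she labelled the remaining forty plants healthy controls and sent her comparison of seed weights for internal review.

Establish each plant's status by RT-PCR before comparing seed weights. Screen all six pools with controls and sequence-confirmed products, then test the saved extracts from every pool that amplifies. The four quiet patches could be heavily infected: small RNA yield depends on host silencing and virus abundance, so a tenth of another patch's signal is no detection threshold. The two strong patches may also contain uninfected plants. Both errors could distort the apparent cost of infection. Redo the comparison using individual results, accounting for patch.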